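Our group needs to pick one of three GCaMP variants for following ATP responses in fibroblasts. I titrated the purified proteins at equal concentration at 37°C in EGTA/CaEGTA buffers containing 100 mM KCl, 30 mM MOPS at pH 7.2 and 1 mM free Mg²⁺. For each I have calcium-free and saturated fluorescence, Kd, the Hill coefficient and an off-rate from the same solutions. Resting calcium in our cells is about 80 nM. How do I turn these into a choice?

Titrations like these come from mixing EGTA and CaEGTA to set free calcium, then recording the sensor between its empty and saturated states. They can mislead when the mixtures lack magnesium. Millimolar Mg²⁺ can raise calcium-free fluorescence severalfold without altering the maximum, and single mutations can change that effect enough to conceal large cellular differences. Your solutions already held 1 mM free Mg²⁺, close to the cytosolic level, so you can use your values as they stand.

1. Calculate each variant's range as R = Fsaturated/Fcalcium-free. No further baseline correction for magnesium is needed.

2. Estimate how activated each is at rest with θ = cⁿ/(Kdⁿ + cⁿ). Set c to 80 nM, express Kd in the same units, and use that variant's Hill coefficient for n.

3. Calculate maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1, and rank the three. A sensor with very high affinity may fall down the order because it is already partly lit at rest. Rely more on ratios between variants than on absolute predictions, since cells may deliver half of R − 1 or less.

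4. Compare saturated fluorescence directly, which your equal protein concentrations permit. A large range achieved through a very dark baseline may come with too few photons for your exposure time.

5. Convert each off-rate to a decay time with τ = 1/koff. Prefer a sensor whose τ is comfortably shorter than the calcium decline you want to follow.

6. Express the best candidates side by side in your fibroblasts, and record responses to ATP and then ionomycin. Watch for flat-topped ATP responses near the ionomycin maximum or non-exponential decays, which can signal saturation.

Choose the variant that gives the largest unsaturated ATP response while being bright and fast enough for your recordings.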